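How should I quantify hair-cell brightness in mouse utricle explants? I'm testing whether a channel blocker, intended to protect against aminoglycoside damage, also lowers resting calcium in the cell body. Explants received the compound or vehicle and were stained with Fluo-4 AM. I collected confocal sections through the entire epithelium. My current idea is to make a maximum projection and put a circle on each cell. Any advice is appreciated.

Skip the projection, because it selects the brightest depth. That is probably the apical cytoplasm, where organelles seem to sequester AM-loaded dye and remain fluorescent despite channel block. You could miss a real effect entirely.

View each cell along its length, average the region from halfway down to just short of the base, and normalize to vehicle cells measured identically.

The halfway rule comes from chick cochlea, so check it in your utricles. Trace apex-to-base intensity in a few cells from each condition, and choose one boundary below the punctate zone.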